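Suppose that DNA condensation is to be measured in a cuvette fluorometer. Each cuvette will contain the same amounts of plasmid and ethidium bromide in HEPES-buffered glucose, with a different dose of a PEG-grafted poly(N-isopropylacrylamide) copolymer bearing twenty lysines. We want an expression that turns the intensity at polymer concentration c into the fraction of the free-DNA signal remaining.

Each intensity is background plus DNA-dependent fluorescence. If dye alone reads D and free DNA with dye reads F, the full DNA signal is F − D. A sample retaining a fraction f over a background B(c) reads

S(c) = B(c) + f × (F − D).

The customary calculation sets B(c) equal to D. Yet this copolymer can reduce the fluorescence of DNA-free dye by around a quarter. Should that reduction persist alongside DNA, the calculated fraction is too low by [D − B(c)] / (F − D), and condensation is overstated.

We can estimate B(c) by reading polymer plus dye, P(c), at every dose in the same session, which gives

f = [S(c) − P(c)] / (F − D).

This assumes that DNA leaves the polymer's effect on background unchanged, so a gain in accuracy is unproven. If only unbound polymer dims the dye, f will come out too high at low doses.

Measure D − P(c) first. Retain D when that shift is negligible beside both F − D and the residual sample signal, and otherwise subtract P(c).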